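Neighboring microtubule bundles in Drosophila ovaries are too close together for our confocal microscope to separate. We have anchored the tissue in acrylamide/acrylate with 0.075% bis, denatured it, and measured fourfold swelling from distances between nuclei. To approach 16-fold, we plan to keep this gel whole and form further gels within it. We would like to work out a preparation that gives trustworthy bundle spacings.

Start with how an imaged distance arises. A native spacing d becomes R × d by the time the last gel sets, where R is the expansion retained. Water then enlarges the composite by a factor S. The microscope sees D = R × S × d, so d = D/(R × S), provided that expansion is even.

Keeping R near four requires an uncharged supporting gel, because ionic monomer solution would otherwise shrink the sample to about half its width.

Keeping S large and uniform requires networks that can rearrange. Simply casting one within another assumes they stay chemically separate. Yet bis has two vinyl groups, and sometimes only one is incorporated. The other remains fixed to the gel, cannot be rinsed away, and can enter a chain growing during the next casting. Each such event ties two networks together and should hinder their movement.

It follows that these groups should meet radicals while there is no monomer present, and that this must happen before both later castings.

1. Immerse the expanded ovaries in 0.2% ammonium persulfate and 0.2% TEMED in pure water for 2.5 hours at 37 °C, with mild agitation.
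2. Clear the initiator with water for 30 minutes at 37 °C and another 30 at room temperature, preventing premature gelation.
3. Stain for tubulin and return the gel to full size in water.
4. Polymerize neutral acrylamide gel throughout it.
5. Perform steps 1 and 2 again to consume the new network's vinyl groups, and verify that the stain persists.
6. Soak in the second swellable mixture, polymerize, and measure R from the nuclei.
7. Expand in water, measure S, and calculate d.

This argument does not predict the size of the benefit, and the conditions come from brain tissue. Prepare matched ovaries without the radical baths, then use registration to native images to compare enlargement, distortion and bundle continuity.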